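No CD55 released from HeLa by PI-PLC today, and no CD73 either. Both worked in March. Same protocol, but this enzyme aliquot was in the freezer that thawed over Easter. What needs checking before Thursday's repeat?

The thawed PI-PLC has most likely lost activity, since two previously good targets failed together. Get a new vial or an aliquot from another freezer before Thursday, and check whether your antibodies shared the thaw.

If there is time, compare fresh enzyme, suspect enzyme and buffer alone on the same cells, using your March conditions. Measure both loss from the cells and appearance in the supernatant if you can. Otherwise, include these conditions on Thursday.

If only the fresh enzyme works, discard the thawed aliquots. If neither works but untreated cells still give a good signal, remake the buffer and check the dilution, incubation temperature and supernatant recovery. If untreated cells give little signal, try fresh antibodies, then an earlier HeLa passage.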